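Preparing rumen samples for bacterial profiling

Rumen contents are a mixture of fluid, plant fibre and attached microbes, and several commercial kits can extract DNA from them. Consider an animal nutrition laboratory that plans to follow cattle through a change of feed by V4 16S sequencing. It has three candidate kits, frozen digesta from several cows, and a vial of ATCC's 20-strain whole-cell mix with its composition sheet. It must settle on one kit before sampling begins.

The most useful step is to obtain a second whole-cell mock from another supplier. Choosing the closest match to a single label is unsafe because the product may have its own distortion. The ATCC mix can return more than 30% *Bacillus* where about 6% is expected, even with sound kits, and this depresses the remaining shares. Cell wall toughness would predict a shortage, and the cause is unknown.

1. Extract both mocks with every kit, at least in duplicate. Ideally, one should resemble a gut community. Include blanks and split digesta from at least three cows, without pooling animals.

2. Sequence a matching DNA standard. It reveals errors after extraction, although it cannot separate a poor kit from an odd cell preparation.

3. Calculate each expected share as cell fraction times 16S copy number, divided by the sum of those products. By genus, compute observed-to-expected ratios and Bray-Curtis dissimilarity, which for proportions is half the sum of the absolute differences.

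4. Investigate absent genera. Standard V4 primers amplify *Cutibacterium* poorly, and *Salmonella* may be assigned only to family.

5. Compare the errors across both mocks, allowing roughly threefold for cells and 1.5-fold for DNA. When every kit severely skews one mock in the same way but recovers the other, report the skewed mock and exclude it from ranking. Never adjust lysis to fit its label. When one kit fails both and others pass, suspect that kit. When everything fails, inspect the steps they share.

6. Rank the kits on the interpretable mock, blank contamination and practicality. Confirm that kit differences within a cow are much smaller than differences between cows.

These figures rest on limited evidence, so check any anomalous genus by qPCR and try a different lot where possible. Kits that agree may still share a bias, and success with digesta does not validate low-biomass material such as milk.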